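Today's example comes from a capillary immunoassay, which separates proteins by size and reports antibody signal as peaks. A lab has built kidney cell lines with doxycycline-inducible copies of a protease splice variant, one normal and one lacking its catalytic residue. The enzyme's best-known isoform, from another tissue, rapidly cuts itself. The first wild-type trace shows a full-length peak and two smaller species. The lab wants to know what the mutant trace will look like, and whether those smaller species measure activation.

These peaks arise whenever something cuts the protein and leaves a piece that the antibody recognizes. The cutter could be the protein itself, another enzyme in the cell, or an enzyme released during lysis. A capillary cannot tell these apart any better than a blot can.

You may be tempted to predict one tall peak for the mutant. But we have removed only its ability to cut, and it can still be cut by others. We have also changed both isoform and tissue. Think of calpain-3. Its muscle form autolyzes rapidly, yet in melanoma cells its variant hMp84 gives ample full-length protein and similar fragments whether or not the active site is mutated. Even so, essentially only the wild type injures those cells. The evidence there is limited, and the other enzymes are inferred, so our lab must check its own case.

First, look for an inactive-mutant test of this very isoform in kidney cells. The word "autolytic" in a figure legend is not enough.

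Second, write down the two cellular routes, self-cleavage and cleavage by others, and cross out only the first for the mutant. Without prior evidence, draw both a single peak and a trace resembling the wild type.

Third, induce empty-vector, wild-type and mutant lines together. Sample at matched times, keeping attached and floating cells separate so that detachment does not masquerade as protein loss.

Fourth comes the deciding calculation. Divide the summed fragment areas by the fragment plus full-length areas. If the fragments disappear in the mutant, they required the construct's activity. If the ratio holds steady, suspect other proteases. If it falls partway, both probably contribute.

Finally, lyse parallel cells straight into denaturing buffer to check for extraction damage, and assay cleavage of a substrate. The small peaks alone cannot establish activation.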